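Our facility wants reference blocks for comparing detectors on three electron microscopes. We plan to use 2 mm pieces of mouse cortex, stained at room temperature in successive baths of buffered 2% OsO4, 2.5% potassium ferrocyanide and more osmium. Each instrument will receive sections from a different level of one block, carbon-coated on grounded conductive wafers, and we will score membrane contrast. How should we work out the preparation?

Charging would ordinarily be the first concern in such a comparison, but your coating and grounded supports address it.

Notice, however, that each instrument gets material from a different depth. Anything processed by immersion has a chemical history that varies from outside to inside, because reagents take time to arrive. Pieces of a single object need not be equivalent standards.

In your blocks, a brief ferrocyanide bath could leave the middle low in contrast, penalising whichever detector receives it. The same reagent can also remove osmium from the surface inward, so an overlong bath could penalise the detector given the first sections. Very long exposure can destroy the tissue altogether.

Build the preparation around a separately established ferrocyanide time, without assuming either square-law scaling or a fixed limit. Reports conflict for unknown reasons: some describe damage after roughly 12 hours, while 17–22 hours followed by additional osmium can produce strong, even contrast at your thickness. The simplest course is to reproduce a validated 2 mm brain protocol exactly, later osmium included.

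Failing that, verify that osmium has reached the centre, then withdraw trial pieces from ferrocyanide at 90 minutes and at 6, 12, 18 and 24 hours. Finish them all alike. Image edge and core on one electron microscope at constant settings, and make your reference blocks with the shortest bath that gives good, matching contrast in the two.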